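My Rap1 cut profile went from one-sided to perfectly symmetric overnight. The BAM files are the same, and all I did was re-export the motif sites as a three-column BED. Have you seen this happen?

You almost certainly lost the strand information. BED stores strand in column six, so with a three-column file most tools treat every site as forward. Rap1 motifs occur in both orientations, and averaging them without flipping the reverse ones overlays your one-sided profile on its mirror image.

Re-export from the original motif calls with six columns: chromosome, start, end, name, score and strand. Placeholders are fine for name and score, but strand must be sixth and must describe the motif, rather than the nearest gene. If the original calls are gone, rescan the intervals with FIMO using the same Rap1 matrix. When converting its table to BED, subtract one from the start, because BED starts are zero-based.

To confirm, plot the plus and minus sites separately without flipping them. You should get two mirrored, one-sided profiles, and a strand-aware plot of the full set should restore your earlier result. If it stays symmetric, check that you rebuilt the intermediate matrix and that your plotting code actually reverses minus-strand windows.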